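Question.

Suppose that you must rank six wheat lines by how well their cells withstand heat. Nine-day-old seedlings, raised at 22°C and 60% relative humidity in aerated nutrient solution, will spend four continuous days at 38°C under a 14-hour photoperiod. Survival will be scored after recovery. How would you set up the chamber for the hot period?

Model answer. The treatment warms the air for days around plants that must replace whatever evaporates from them. Warmer air draws out more water at the same relative humidity, and when loss outruns uptake, tissue dries however plentiful the supply. Here, keeping 60% would raise the vapor pressure deficit from about 1.1 to 2.7 kPa. A line that merely conserves water could then be credited with hardier cells.

Young hydroponic rice survives days of severe heat better in saturated air, probably because avoiding shoot dehydration matters more than losing evaporative cooling. For wheat this is only a suspicion, so I would heat every line at both 60% and near saturation, replenishing the solution daily. After piloting a duration that gives partial survival, I would run three independent experiments with about 50 seedlings per group, logging leaf temperature and following leaf relative water content for at least 36 hours. Differences that shrink in humid air would implicate water retention, while those that persist would be the better candidates for cellular tolerance.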